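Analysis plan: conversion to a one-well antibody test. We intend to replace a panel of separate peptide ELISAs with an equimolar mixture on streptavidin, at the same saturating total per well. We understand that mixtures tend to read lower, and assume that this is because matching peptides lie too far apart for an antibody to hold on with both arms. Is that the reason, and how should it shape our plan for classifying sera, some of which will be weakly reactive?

Select the most strongly reactive peptides, and accept the mixture only after a direct comparison with separate wells. The drop itself is real: a serum typically gives less signal on the mixture than on its best peptide, and some positives become negative. Loss of two-armed binding is a plausible account, but each of N peptides is also supplied at only 1/N of its former amount, and that alone might be enough. The plan should therefore not depend on either mechanism.

Nor do all laboratories see the same outcome, so we will measure ours. We will coat 25 pmol of total peptide per well and test about 15 positive sera in both formats, among them weak sera and sera that bind a single peptide. Detection will be identical, and negative sera will define a cutoff for each format at the same specificity. We will tally lost positives separately for each antibody class of interest.

Moderate peptides will enter only where they improve that tally. If needed positives are lost, we will retain separate wells while testing a smaller or stronger set. If they are kept, we will confirm the mixture on new sera and adopt it.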